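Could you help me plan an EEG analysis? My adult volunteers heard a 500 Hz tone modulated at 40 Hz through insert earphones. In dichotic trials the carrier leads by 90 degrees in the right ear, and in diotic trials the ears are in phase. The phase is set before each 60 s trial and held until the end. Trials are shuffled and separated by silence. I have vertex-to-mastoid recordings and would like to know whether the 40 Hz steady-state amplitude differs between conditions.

An ordinary paired comparison at 40 Hz will answer your question.

The thing I check in dichotic designs is whether the interaural phase switches periodically during the sound. Such switching evokes its own repeating response, and when switches fall regularly at envelope minima, one harmonic lands exactly on the modulation rate. That may inflate a 40 Hz peak and is a reason to prefer modulation near 80 Hz for quality checks. Your phase stays fixed throughout each trial, so there is no switching response to supply that harmonic. You can keep your rate and use both conditions.

1. Discard the first second of each trial to remove the onset response. Divide the remainder into 1 s epochs, each containing 40 modulation cycles and starting at the same envelope phase.
2. Apply one artifact threshold to both conditions, and record how many epochs each loses. Retain equal numbers per condition within each listener, because residual noise biases amplitudes upward.
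3. Fourier transform the epochs and average the complex spectra for each listener and condition. Then take the magnitude at 40 Hz.
4. Estimate noise from about five bins on either side. Use the ratio of power at 40 Hz to mean power in those bins to confirm that a response is present.
5. Calculate each listener's dichotic minus diotic amplitude, d. For n listeners, use t = mean(d) / (SD(d) / sqrt(n)), with n − 1 degrees of freedom. Plot the differences first to check for outliers or strong skew.
6. Report the mean difference and its 95% confidence interval, alongside noise levels and rejection rates.

If noise is comparable and the amplitudes differ reliably, you can read that as an effect of fixed interaural phase on the envelope response at your electrodes. If they do not, the interval shows how large an effect remains compatible with your data.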